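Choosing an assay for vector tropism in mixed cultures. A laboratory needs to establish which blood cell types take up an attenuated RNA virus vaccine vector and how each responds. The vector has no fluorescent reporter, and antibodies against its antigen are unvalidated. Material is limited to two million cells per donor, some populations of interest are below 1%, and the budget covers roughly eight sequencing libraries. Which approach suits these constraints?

Use single-cell RNA sequencing with the vector added to the reference, which gives cell type, vector RNA and host response together without a reporter or antigen antibody.

- Choose 10x 5′ if the vector's transcripts are polyadenylated, or if it is a replicating LCMV or Pichinde vector, whose RNA the standard oligo-dT primer captures despite lacking poly(A). For other non-polyadenylated vectors, test capture in the pilot and use 10x Flex with custom vector probes if it is poor.
- Barcode and pool exposed and mock samples, allowing one pilot library and seven at about 20,000 cells each.
- Enrich rare populations by surface markers and mix them back in, since a 0.5% population gives only 100 cells per library.
- Wash well and spike in unexposed, separately barcoded cells to measure ambient vector RNA.

Vector RNA shows association or uptake, so add an inactivated vector control to assess replication. If tropism alone would do, RNA flow cytometry or RT-qPCR on sorted populations is cheaper.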